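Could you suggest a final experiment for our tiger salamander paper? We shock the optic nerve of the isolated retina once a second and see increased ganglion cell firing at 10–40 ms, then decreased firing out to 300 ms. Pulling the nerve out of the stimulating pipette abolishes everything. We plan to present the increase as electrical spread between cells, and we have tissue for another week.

Spend that week recording cells before and during gap-junction blockade with 100 µM meclofenamic acid. Give 100–200 shocks per condition and score the increase and decrease separately. Expect the decrease to vanish, confirming drug action, while the increase persists. In that case, build your feedback claim on the decrease, and say that the increase may partly reflect a transient change in intrinsic excitability. Keep that tentative, since the evidence is indirect and the block may be incomplete. Your pipette control shows only that the nerve must be stimulated, which both explanations predict.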